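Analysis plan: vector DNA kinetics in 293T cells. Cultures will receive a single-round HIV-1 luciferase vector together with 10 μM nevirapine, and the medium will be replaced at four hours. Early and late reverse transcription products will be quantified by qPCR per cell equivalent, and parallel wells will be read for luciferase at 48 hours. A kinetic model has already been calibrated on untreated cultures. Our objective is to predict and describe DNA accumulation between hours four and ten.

Expected result. We predict a flat or slowly increasing signal over the first few hours after replacement, with late products more depressed than early ones. We will not assume that stalled particles resume together. A decay rate near 0.3 per hour would leave about 30% competent, and even that correction is likely to overpredict recovery if drug removal is treated as instantaneous. Support for this expectation is limited and its cause is unknown, so we will estimate the depth and duration of suppression directly.

Controls. Each replicate will contain untreated, pulsed and continuously treated arms with identical medium changes. Only accumulation beyond that in the continuous arm will count as resumed synthesis.

Sampling. Both products will be measured at hour four, hourly through hour ten, and at hour 24 to help distinguish delay from lasting loss. Untreated wells will also be sampled hourly from vector addition.

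Primary outcome. For each product, all arms will share one untreated reference value. Curves will not be scaled to their own maxima, which would conceal a reduced yield. We will report the pulsed slope over hours four to seven divided by the slope of the initial untreated rise, with its uncertainty.

Secondary comparisons. Dose, exposure time and wash number will be varied separately. Improvement with washing will be read as suggesting carryover, and a deficit that grows with exposure as suggesting loss of competent particles. Neither will be taken as proof of mechanism.

Model checks. Residuals after replacement will be plotted separately, because a good overall fit can mask failure there. If predictions run high, we will try a recovery lag or a permanently stalled fraction. The revised model will be evaluated on a two-hour pulse withheld from fitting.

Decision rule. Hour four will serve as a synchronized origin only if the cDNA data show prompt resumption. Luciferase will describe eventual transduction and will play no part in that decision.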